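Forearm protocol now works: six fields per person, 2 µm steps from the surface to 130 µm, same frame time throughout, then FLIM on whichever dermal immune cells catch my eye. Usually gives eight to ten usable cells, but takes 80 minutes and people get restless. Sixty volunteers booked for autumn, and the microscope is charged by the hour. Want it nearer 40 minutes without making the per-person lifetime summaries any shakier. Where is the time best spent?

Spend the time on FLIM of more cells, and take it out of the stacks. You collect nearly 400 survey frames per person to find eight to ten cells, and it is those cells that determine how steady the summary is.

I'd try the following:

- Keep all six fields, since neighboring cells tend to resemble each other.
- Note the surface and junction depths, then survey only the band where your usable cells have been. For example, 70 to 110 µm in 4 µm steps takes 11 frames rather than 66 and still catches a 10 µm cell at least twice.
- Keep the dermal frame time and FLIM exposure for now, because faster scans lose dim cells first. Capture several cells per frame where possible.
- Replace whatever catches your eye with a fixed rule, such as the first two cells per field meeting size and shape criteria, with lifetime colors hidden. Choosing by eye favors bright cells and can bias the lifetimes. For mast cells in living dermis at 760 nm, the long-lifetime ones tend to be dimmer, so include faint, round cells in gaps in the collagen SHG or your summaries will skew short.

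As a starting budget, allow 7 minutes for setup, 12 for moving and surveying, 16 for FLIM and 5 spare. Time one current session first. If repositioning turns out to be the slow part, use four fields with three cells each. If you also need epidermal measurements, keep one full stack and take it last, when fidgeting can't spoil the FLIM.

You can test most of this without paying for microscope time. Crop your existing stacks, drop every other slice and see whether a colleague finds the same cells. Then resample your lifetime data to see how the summaries respond to fewer fields or photons. If halving the photons barely matters even for faint cells, shorten the exposures and collect more cells. Long-lifetime mast cells may need nearly three times the exposure of bright ones and be scarce in your existing data, so measure a few before cutting.

Before autumn, run the short protocol twice on four or five people to check repeatability, then fix it for all sixty. A padded arm support and a water top-up between fields will save you retakes.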